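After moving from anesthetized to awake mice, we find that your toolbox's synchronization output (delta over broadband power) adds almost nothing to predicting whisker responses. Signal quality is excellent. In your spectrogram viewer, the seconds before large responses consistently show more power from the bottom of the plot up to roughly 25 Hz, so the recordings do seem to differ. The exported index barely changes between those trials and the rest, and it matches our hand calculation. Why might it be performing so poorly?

Most likely the delta numerator is too narrow for awake mice. Under anesthesia, large slow waves change delta's share of the total, so the index works. Waking states differ over a much wider range, up to about 25 Hz in your data. LFP power falls steeply with frequency, so when that whole range rises, delta and broadband power rise together: double both and the index stays put.

To confirm this, export the numerator and denominator separately and compare them between large-response trials and the rest. If both rise by a similar factor, you have your answer. Dividing the two groups' mean spectra will also show where the increase ends.

For the next analysis, I would do the following:

1. Widen the numerator, starting with 1 to 25 Hz over 1 to 50 Hz in the 2 seconds before the stimulus. The best band varies, so tune it per recording by five-fold cross-validation within training trials, trying a few lower limits and upper limits from 5 to at least 40 Hz.
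2. Also try log absolute power from 1 to 25 Hz, z-scored within each session to remove electrode differences. Or divide by a band outside the increase, such as 40 to 90 Hz with line noise excluded. High-frequency power often rises with arousal, so this may sharpen the contrast.
3. Try separate log powers at 1 to 4, 4 to 10, 10 to 25 and 40 to 90 Hz in a ridge regression, in case the bands carry different information.
4. Add mean voltage over the last 10 to 20 ms, since power misses where in a fluctuation the stimulus lands.

Compare these with the old index on held-out blocks of trials, ideally from new sessions, since you picked the starting band by eye. End all windows before stimulus onset and filter causally, because centered spectrogram windows can smear the response backward.

If these also predict poorly, check whether a few high-power trials created the visual impression, then add whisking and pupil size if you have video. Whisking suppresses both slow activity and whisker responses, so it is worth knowing whether power predicts anything within quiet trials alone.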